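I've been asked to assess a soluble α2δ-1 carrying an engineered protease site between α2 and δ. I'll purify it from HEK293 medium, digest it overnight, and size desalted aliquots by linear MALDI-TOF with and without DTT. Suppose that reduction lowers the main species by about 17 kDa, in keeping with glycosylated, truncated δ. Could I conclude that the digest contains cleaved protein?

A smaller size after reduction gives me pause, because a size inferred from migration can change with nothing removed. On SDS gels, truncated α2δ-1 from these cells appears to shed about 20 kDa even when mostly uncleaved. The reason is unknown, but the mistake requires that mobility be standing in for mass.

My numbers won't come from a gel. The spectrometer measures mass-to-charge ratio, and I'll be comparing one preparation with itself, glycans included. Opening disulphides within a chain only adds hydrogens, so it can't subtract 17 kDa.

Yes, that result would show cleaved, disulphide-linked protein in the digest, and I'd report it that way.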